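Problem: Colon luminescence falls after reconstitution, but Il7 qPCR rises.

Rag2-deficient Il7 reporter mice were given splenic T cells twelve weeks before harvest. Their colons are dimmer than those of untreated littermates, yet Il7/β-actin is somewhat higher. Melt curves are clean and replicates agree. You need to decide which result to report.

Most people repeat the qPCR, but both results can be right. T cells consume IL-7, shrinking the overgrown epithelium that produces it and dimming the organ. Normalization largely cancels this loss, because β-actin disappears too. Meanwhile, consumption apparently relieves IL-7 receptor-dependent repression of Il7, raising the ratio.

Count producers in sections, then divide the fold change in light by the fold change in producers. A value above one agrees with your qPCR. Report both assays with the counts. Findings vary among labs, so run this check before adopting the explanation.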